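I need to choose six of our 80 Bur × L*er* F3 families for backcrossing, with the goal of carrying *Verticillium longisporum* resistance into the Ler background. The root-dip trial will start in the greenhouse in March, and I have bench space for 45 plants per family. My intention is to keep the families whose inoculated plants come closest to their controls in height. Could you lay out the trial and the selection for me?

That rule would tend to keep the more colonised families. In spring, relative height and colonisation are positively correlated in this cross, at a weak +0.3 to +0.5, even though colonisation and inoculated height map to different loci. The best explanation so far is that slow families are both more stunted and less colonised.

Split each family into 30 inoculated and 15 mock plants. As the first siliques mature, plate shoot tips on agar and score the percentage that yield fungus. This is your selection trait. Also record days to maturity in the mocks and inoculated height divided by mock height.

Next, bootstrap the partial correlation between relative height and colonisation, adjusting for maturity. If the association vanishes, compare families within maturity groups, but keep the unadjusted results, since resistance genes may be linked to development genes and adjustment could hide them. If it remains, look for linkage or another shared cause.

Unless your trial shows stunting rising strongly with colonisation, backcross the six families with the least fungal outgrowth, even if they look short.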